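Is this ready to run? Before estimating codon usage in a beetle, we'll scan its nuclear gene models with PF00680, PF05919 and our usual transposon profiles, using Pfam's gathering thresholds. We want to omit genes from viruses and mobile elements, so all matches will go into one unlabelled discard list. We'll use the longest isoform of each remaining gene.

You're letting profile matches classify proteins, and a profile finds whatever resembles its training sequences, regardless of its title. PF00680 and PF05919 are named for viral RNA polymerases, but their alignments have included reverse transcriptase relatives. Some of your beetle's retrotransposon proteins may well match them.

That causes an error when a match is taken as evidence of RNA viral origin. Anyone making that claim needs to split the source alignment by phylogeny, build a profile for each enzyme, and keep only hits that favour the viral polymerase.

Your matches, though, all go into one list. A retrotransposon caught by a viral profile is something you meant to remove anyway, and no record will call it a virus. Sorting the two kinds would leave you with exactly the same genes for the codon table. Run it as planned.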